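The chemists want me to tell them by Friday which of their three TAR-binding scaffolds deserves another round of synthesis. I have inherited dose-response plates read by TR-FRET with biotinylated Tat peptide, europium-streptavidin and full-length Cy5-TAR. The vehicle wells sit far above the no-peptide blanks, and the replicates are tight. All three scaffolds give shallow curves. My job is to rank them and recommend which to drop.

A ranking only means something if blocking the binding site lowers the signal, and no-peptide blanks cannot tell me that. Streptavidin detection can make Tat-TAR bright but largely nonspecific, and full-length TAR can retain signal without its bulge. A good inhibitor could look feeble on these plates.

I will first substitute labeled bulge-deleted RNA and tagged arginine-substituted peptide, one at a time. Each should bring the 665/615 nm emission ratio toward the blank. I will also titrate unlabeled partners, expecting wild types to compete and mutants to do little.

If the signal persists, these curves cannot justify dropping anything. Moving biotin to the RNA is unlikely to help, so I would rebuild with N-terminally FLAG-tagged peptide and a short 5′-Cy5 hairpin at about 50 nM each, plus 2.5 nM europium anti-FLAG. That format will be dimmer, and it must pass the same controls before I rerun the compounds.

I will rank from a displaceable signal and confirm the leaders by gel shift. Today I will warn the chemists that Friday may slip.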